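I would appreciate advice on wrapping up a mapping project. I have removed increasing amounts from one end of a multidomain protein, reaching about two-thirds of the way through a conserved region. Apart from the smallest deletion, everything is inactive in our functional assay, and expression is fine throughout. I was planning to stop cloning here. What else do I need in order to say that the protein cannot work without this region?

You need to test a protein that actually lacks it. Your inactive constructs all leave some behind, and that remnant may itself shut down a well-expressed protein. A longer deletion can therefore work where shorter ones failed.

Locate the region's far boundary from structure or conservation, and cut at several points just beyond it. Assay the remainder alongside wild-type and null controls, watching for even low activity. If activity reproducibly returns, the region is not required under your conditions. If it stays absent although the remainder accumulates and folds, your claim has much better support.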